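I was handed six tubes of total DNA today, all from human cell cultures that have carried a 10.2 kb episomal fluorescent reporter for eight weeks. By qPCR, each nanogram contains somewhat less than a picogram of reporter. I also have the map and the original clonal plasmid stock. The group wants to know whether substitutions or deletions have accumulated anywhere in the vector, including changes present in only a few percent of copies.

Reads from samples like these come from PCR copies, and the ends of each copy are synthetic oligos. If I use back-to-back outward primers, about 50 bases will match my order form regardless of what happened in the cells.

I will therefore point the primers toward each other. My instinct says the short amplicon will consume the reaction, but PrimeSTAR GXL also yields the full circle plus the overlap, nearly as well as with outward primers. That molecule passes through each primer site internally, which gives me the missing bases.

1. I will choose nonoverlapping sites in unique vector sequence, with 5′ ends about 130 bp apart.
2. Each 10 µL will hold GXL buffer, 0.25 U of polymerase, 200 µM dNTPs, 0.25 µM of each primer and 2 ng of sample. Diluted clonal stock and an outward-facing pair will provide controls.
3. I will denature at 98°C for 30 seconds, followed by 30 rounds of 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes. A weak long band calls for template titration and longer extension.
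4. On 0.7% agarose I expect 130 bp and roughly 10.3 kb. I will purify and sequence the latter, remembering that a tight cut excludes large deletions.
5. After de novo assembly, I will trim terminal oligos and merge the duplicated ends. Only reads extending past a primer's 5′ end will count at its site.
6. I will remap the reads and examine sudden depth changes outside the overlap for deletions. Using bases above Q30, a 0.5% variant cutoff is reasonable if my clonal control's errors stay below 0.3%.

Detection beneath the primers rests on geometry and has not been directly tested. The short product might also introduce oligo sequence internally, so I will check mixed calls there using flanking primers. I cannot claim that the vector is still circular, because integrated tandem copies would give the same band.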